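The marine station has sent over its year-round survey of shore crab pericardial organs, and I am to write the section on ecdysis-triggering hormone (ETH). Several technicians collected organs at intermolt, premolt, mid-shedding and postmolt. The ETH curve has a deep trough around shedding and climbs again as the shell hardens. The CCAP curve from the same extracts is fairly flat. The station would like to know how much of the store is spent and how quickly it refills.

Curves like this can arise in two ways. The organ may empty and refill, or it may become hard to dissect and then easy again. Around ecdysis it is almost invisible and breaks at a touch. ETH is concentrated on its anterior and posterior bars, alongside the branchiocardiac veins, so a technician who lifts out mainly ventral trunks can come up about 95% short. As the crabs harden and recovery improves, the hormone seems to return. CCAP, present throughout, could look fairly flat either way.

Applying 1 − (trough/baseline) might therefore just measure dissection difficulty. It is not yet known whether these stores really drop, and I need the following to find out.

First, I need whole mounts labeled for both peptides, because only a reference located with ETH can vouch for its recovery.

Second, and above all, I need the bars scored before extraction. Incomplete organs must be dropped without reference to their assay values, with counts reported by stage. Everyone must also state whether amounts refer to one organ or two.

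Third, I want intact and intentionally trimmed organs from a single stage. If cutting produces an equally deep trough, the unscored survey cannot establish depletion.

Fourth, I want confirmed complete organs from just either side of shedding, plus separately stained ones to show whether the terminals are still there but drained.

Fifth, release itself needs closely timed hemolymph samples. ETH should crest near 2 nM just before emergence ends and settle within two hours. HPLC co-elution with synthetic peptide will guard against nonspecific signal.

Sixth, I will compare the store with concentration × hemolymph volume, where 1 nM is 1 pmol/ml. This leaves out clearance, so it checks sufficiency without measuring the share spent.

Unless the station can document completeness, my section will show recovered amounts, explain that stage-dependent tissue loss could create the trough, and offer neither a release percentage nor a refill rate.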